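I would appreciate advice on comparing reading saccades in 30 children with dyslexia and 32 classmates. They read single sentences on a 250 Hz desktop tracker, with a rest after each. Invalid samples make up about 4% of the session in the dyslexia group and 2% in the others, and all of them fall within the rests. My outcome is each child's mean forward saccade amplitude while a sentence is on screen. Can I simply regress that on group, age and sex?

Yes, you can. Unequal loss is a threat when gaps fall in the data from which saccades are measured. There they can truncate or remove movements, making the less well tracked group appear to have smaller saccades. In that case you would also report a model with percent invalid samples as a continuous predictor, even if loss were low.

The percentage that counts is the one over the analyzed period. All your invalid samples occur during rests, so loss during reading is zero for every child. Adjusting for the whole-session figure would only adjust for what children do on their breaks.

1. Extract forward saccades from the sentence periods, using identical detection settings for everyone.
2. Average their amplitudes to give one value per child.
3. Fit `amplitude ~ group + age + sex`, and examine the residuals for outliers and unequal variance.
4. Give the group difference with its confidence interval.

Add a sentence to your paper explaining that the reading periods contained no invalid samples, and interpret the coefficient in the ordinary way.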